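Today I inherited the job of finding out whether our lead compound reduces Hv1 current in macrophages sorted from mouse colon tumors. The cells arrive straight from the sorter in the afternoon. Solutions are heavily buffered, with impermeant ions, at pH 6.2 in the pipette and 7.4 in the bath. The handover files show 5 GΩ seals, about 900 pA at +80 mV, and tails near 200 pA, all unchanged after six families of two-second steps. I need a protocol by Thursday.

The usual approach is to give long steps and accept cells by their tail reversal, and its flaw is that it can throw away real proton currents when they are tiny. Below about 100 pA, leftover leak competes with the tails and draws reversal toward zero. Monocytic suppressor cells from tumors have that problem and seem to dislike repeated steps too. For them I would use ramps, subtract leak sweep by sweep, and rely on pH shifts and ClGBI for identity.

Does that apply to my cells? They also come from tumors, but they give 900 pA and survive six families unchanged. The seal should pass only about 14 pA at −70 mV, which I can subtract without much affecting the tails. I will use ordinary steps and tails.

First, I will hold at −80 mV and record two-second steps up to +80 mV, leaving recovery time between them and using subthreshold responses to estimate leak.

Second, I will give a fixed activating pulse followed by repolarizations from −100 to −30 mV, and interpolate where the tail changes direction. My gradient of 1.2 units predicts about −70 mV. Switching the bath to pH 6.8 should move that to about −35 mV, so I will shift the tail voltages accordingly. I will keep the activating pulse modest to limit proton depletion, and accept stable cells that follow these predictions reasonably closely.

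Third, back at pH 7.4, I will repeat one test step until the baseline settles, then apply compound to plateau. My result will be the end-of-step current divided by baseline, compared with vehicle cells followed for equally long.

Finally, I will repeat the family and reversal measurement in the compound before washout. That lets me look for slowed activation, a shifted threshold or altered internal pH, any of which I might otherwise mistake for block.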